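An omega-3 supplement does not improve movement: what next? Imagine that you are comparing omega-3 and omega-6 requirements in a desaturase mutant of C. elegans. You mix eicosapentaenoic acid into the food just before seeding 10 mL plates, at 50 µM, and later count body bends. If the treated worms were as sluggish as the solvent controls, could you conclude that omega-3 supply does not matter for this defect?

Repeat the feeding with methyl eicosapentaenoate before drawing that conclusion. A free acid can fail even when the same fatty acid works as an ester. In daf-7;fat-3 worms, 50 µM methyl arachidonate in the food reduces dauer arrest, and free arachidonic acid has no detectable effect. Other fatty acids can also be more active as esters. For your lipid and a movement defect, the swap is a bet, but a cheap one.

Set up equal numbers of solvent, free acid and ester plates. For each lipid plate, stir 5 µL of a 100 mM ethanol stock into the bacteria and seed straight away, giving 50 µM over the agar volume. Solvent plates get 5 µL of ethanol. Include a treatment known to restore movement if you have one, remembering that its success cannot vouch for omega-3 uptake.

If the ester improves movement, treat the earlier negative as specific to the free acid. If neither form helps, titrate the ester and measure the lipid or its products in washed worms before crossing omega-3 off your list.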